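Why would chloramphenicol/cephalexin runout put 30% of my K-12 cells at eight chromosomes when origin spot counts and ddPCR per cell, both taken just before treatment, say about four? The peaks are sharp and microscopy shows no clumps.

My best bet is that some cells initiated after you added the drugs. Chloramphenicol stops protein synthesis quickly, but can let initiation continue for longer than rifampicin does, possibly because ongoing transcription near oriC helps it fire. In cells close to initiation, all four origins fire together and the forks finish, giving a sharp peak at eight that longer incubation won't remove. If the rest are at four, your mean is 5.2, against two independent measurements of about four.

Less likely, the runout is right and both other methods read low. Newly duplicated origins often appear as one spot, and incomplete lysis or DNA recovery lowers ddPCR copies per cell. Two cells crossing the laser together would hardly explain 30%, and a tenfold dilution would expose that.

The drug difference may not hold in every strain or medium, so split one culture between your current treatment, fresh chloramphenicol at 200 to 300 µg/mL, and rifampicin at 150 to 300 µg/mL if the strain is sensitive, all with cephalexin. Look for a smaller eight peak in rifampicin. Measure oriC copies per mL by ddPCR at drug addition and after runout, using identical direct lysis. Finishing existing forks adds no origins, so a rise of about 30% indicates new initiation. In that case, adopt whichever treatment keeps oriC level, probably rifampicin, and treat your existing chloramphenicol counts as upper bounds.

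If oriC stays level and the eight peak persists throughout, trust the runout and check your lysis efficiency and cell counts. If every treatment leaks, report the pretreatment measurements.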